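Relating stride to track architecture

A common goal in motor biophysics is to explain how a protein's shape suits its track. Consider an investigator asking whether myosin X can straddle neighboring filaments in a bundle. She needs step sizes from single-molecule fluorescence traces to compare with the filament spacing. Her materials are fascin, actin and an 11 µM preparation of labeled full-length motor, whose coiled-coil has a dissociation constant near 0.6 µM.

Stride depends on how the two heads are joined, so the measurement should begin with the native protein. It is tempting to substitute a zipper fusion, since only about 2% of native chains are dimeric at equilibrium under imaging conditions. However, the concentrated preparation is mostly dimeric, and dilution need not separate the chains at once. An assumed off-rate is too uncertain to exclude the experiment, and autoinhibition leaves enough active myosin X to work without cargo.

Keep the motor concentrated until the bundles are mounted and the microscope is focused. Then dilute it to several nanomolar and introduce it without delay, using about 2 µM ATP to resolve steps. Return to the stock for every chamber. Because the dimer lifetime has not been established, follow run frequency in unbleached fields to learn when to stop.

If a fusion later proves necessary, retain the complete antiparallel coiled-coil and place about twenty flexible residues before the zipper. Verify its speed and steps against the full-length motor on both bundles and single filaments before drawing structural conclusions.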